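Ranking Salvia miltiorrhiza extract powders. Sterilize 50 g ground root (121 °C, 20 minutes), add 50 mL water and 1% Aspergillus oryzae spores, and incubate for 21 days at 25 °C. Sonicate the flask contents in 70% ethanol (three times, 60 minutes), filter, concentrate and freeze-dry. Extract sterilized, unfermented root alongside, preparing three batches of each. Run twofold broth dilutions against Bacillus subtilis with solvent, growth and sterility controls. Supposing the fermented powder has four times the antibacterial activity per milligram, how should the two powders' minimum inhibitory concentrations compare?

An MIC is expressed as mass of powder per volume of broth, so it varies inversely with activity per milligram. Over 21 days the fungus may consume several grams of root carbohydrate and change the extract yield, but weighing each dried powder already accounts for that in a potency ranking.

The flask contents include mycelium, perhaps a few grams as a rough estimate, and fungal metabolites will be extracted with those of the root. They could contribute appreciably to inhibition. However, even if they supplied the entire improvement, the fermented powder would still be four times as potent. Their origin matters only for a further claim that the root's own compounds had been improved.

Extraction ethanol is unlikely to interfere. Even 5% remaining in a powder tested at 10 mg/mL would give just 0.05% in the broth, against the several percent needed to inhibit Bacillus subtilis. Root pigments and poorly soluble tanshinones could cloud the most concentrated wells, but they would have to obscure growth at the endpoint to alter the result. Comparison with uninoculated extract dilutions would resolve that.

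The fermented powder should have an MIC about one quarter that of the unfermented powder, or two twofold dilutions lower. For illustration, 2 mg/mL would become 0.5 mg/mL. Individual comparisons may differ by a dilution step, but with both endpoints inside the tested range, the fermented powder should rank as the more active.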